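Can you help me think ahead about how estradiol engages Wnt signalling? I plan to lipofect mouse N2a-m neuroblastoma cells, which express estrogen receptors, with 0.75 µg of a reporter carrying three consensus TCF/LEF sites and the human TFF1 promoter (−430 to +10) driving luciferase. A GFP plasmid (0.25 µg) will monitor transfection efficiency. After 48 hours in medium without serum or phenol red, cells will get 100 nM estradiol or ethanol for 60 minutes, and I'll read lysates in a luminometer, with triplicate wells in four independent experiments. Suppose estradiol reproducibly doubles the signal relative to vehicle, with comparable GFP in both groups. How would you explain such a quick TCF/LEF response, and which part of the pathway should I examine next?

Luciferase reports every active element upstream of it, and TFF1 (pS2) is a classic estrogen target. Your fragment includes its estrogen response element, at roughly −400. Liganded receptor can bind there within minutes, so in these receptor-expressing cells, 100 nM estradiol could plausibly double the signal in an hour without involving TCF/LEF. Comparable GFP indicates similar transfection but cannot tell you which element responded.

I therefore wouldn't interpret the doubling as a Wnt response, and I would examine the reporter before any pathway component. Move the TCF/LEF sites onto a minimal promoter without estrogen-responsive elements and compare it with a matched mutant-site construct, such as the TOPFlash/FOPFlash pair. Include Wnt3a as a positive control and add later time points. Mutating the TCF/LEF sites in your present construct would show whether its response needs them. ICI 182780 won't settle this, because it could block either route.

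If induction requires intact TCF/LEF sites and survives removal of the TFF1 sequence, look next at GSK3β inhibition and β-catenin stabilisation and nuclear entry.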